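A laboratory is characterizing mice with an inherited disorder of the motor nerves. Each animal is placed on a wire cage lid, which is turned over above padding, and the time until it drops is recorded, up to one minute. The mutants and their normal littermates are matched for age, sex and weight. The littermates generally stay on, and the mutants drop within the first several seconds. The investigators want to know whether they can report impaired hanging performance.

A hasty decision to distrust these times would discard a valid finding. Lid tests mislead when impaired mice last as long as controls by staying still, hooking their hind paws and wrapping their tails. A thin rod is then needed to expose the deficit. These mutants already fall early, so neither compensation nor the time limit has concealed their difficulty. Compare the latencies as usual, treating completed minutes as censored, and report impaired hanging performance. No harder test is needed for that conclusion.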